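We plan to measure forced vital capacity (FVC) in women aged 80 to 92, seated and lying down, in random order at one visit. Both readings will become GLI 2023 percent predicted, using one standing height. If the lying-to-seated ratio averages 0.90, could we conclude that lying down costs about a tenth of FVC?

Fatigue is the obvious objection, but random order balances it between postures.

Your denominator comes from a sample whose makeup varies with age, and shifts in sampling can imitate real differences. A DNA replication origin likewise looks stronger when a deletion brings the measured site nearer its signal peak. GLI 2023's constant group weights probably let ancestry mix bend its curve: at average height, predicted FVC exceeds even the 2012 European value after about 78 in women and 91 in men.

That may well lower your percentages, but to distort a ratio it must affect the two readings differently. Each woman's readings share one prediction, which cancels exactly. So yes, draw that conclusion, and report the mean ratio with its confidence interval.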